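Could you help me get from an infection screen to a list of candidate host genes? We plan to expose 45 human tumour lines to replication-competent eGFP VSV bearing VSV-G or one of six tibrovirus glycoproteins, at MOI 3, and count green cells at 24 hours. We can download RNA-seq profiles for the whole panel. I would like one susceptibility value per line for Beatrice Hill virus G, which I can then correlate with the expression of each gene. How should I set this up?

Your gene list will depend on which lines you keep and how you score them, so settle both before opening the expression data.

The customary preparation is to remove VSV-G-negative lines and divide the remaining signals by VSV-G. With this virus, however, SNB-75 and RXF-393 resist VSV-G and are efficiently infected through Beatrice Hill virus G. The filter would remove true positives for your chosen envelope. Division would inflate scores wherever VSV-G does poorly, so genes that track VSV-G resistance could rise up your list.

1. Run all seven envelopes on all 45 lines, with uninfected wells.
2. Keep each line that any envelope infects strongly. A line that is negative for Beatrice Hill virus G but bright with another envelope is a useful negative, since it demonstrably supports the core.
3. List lines with no strong signal as unresolved, outside the main correlation.
4. Calculate 100 × green cells ÷ cells counted for each envelope, showing VSV-G in its own column.

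Correlate expression with the undivided Beatrice Hill percentage, and take the top genes forward as candidates.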